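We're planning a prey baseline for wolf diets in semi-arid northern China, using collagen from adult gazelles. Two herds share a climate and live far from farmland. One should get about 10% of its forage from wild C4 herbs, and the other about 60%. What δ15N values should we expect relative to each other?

Your herds match in trophic level but differ in another input to its indicator, and such inputs create apparent differences where none exist. Wheat leaves can likewise read wetter from below than from above, probably because structure affects their reflectance.

Here the input is forage type. The second herd may read higher, making wolves that eat it seem further up the food chain.

Wild C4 herbs in that region can exceed C3 herbs by about 2.3‰, or 1–5‰ among species. Your 0.5 difference in intake therefore predicts roughly 1.2‰, plausibly 0.5–2.5‰. Other labs get mixed results, including a reversed offset, so check plants growing together on each range. Subtract the local offset times the intake difference before attributing any gap to trophic level or manured feed.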